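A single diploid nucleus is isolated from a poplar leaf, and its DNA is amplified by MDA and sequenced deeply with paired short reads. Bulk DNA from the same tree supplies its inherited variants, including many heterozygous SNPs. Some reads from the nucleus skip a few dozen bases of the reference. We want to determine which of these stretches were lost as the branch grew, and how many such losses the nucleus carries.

A true deletion precedes amplification, so all copies of one haplotype carry it and no copies of the other do. A chimera arises during amplification and usually leaves intact copies of its haplotype. Reads linking a junction to a SNP therefore distinguish them.

However, we observe alignments. If mismapping or mis-clipping disguises each deletion read as reference with probability p, all n reads agree with probability (1−p)^n. Even a small p matters, and unanimity sacrifices roughly three real deletions in ten. Permitting one disguised read recovers the next term, np(1−p)^(n−1), in practice about half the loss. This mechanism creates no deletion reads on the opposite haplotype, so we permit none there.

More artifacts now pass. Among non-inherited candidates with c ≥ 2 supporting reads, define T(c) as their number divided by the number of positions with c phaseable reads. Depth-independent true events contribute a constant, while errors decay:

T(c) = k1 + E(c), with E(c) = k2·exp(−k3(c−2)).

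Fit nonnegative parameters per nucleus, rejecting failed or nondecaying fits. Summed upward from a threshold, ΣE/ΣT estimates the false fraction, so choose the smallest threshold giving under 0.1. Burden follows by scaling k1 to the genome.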